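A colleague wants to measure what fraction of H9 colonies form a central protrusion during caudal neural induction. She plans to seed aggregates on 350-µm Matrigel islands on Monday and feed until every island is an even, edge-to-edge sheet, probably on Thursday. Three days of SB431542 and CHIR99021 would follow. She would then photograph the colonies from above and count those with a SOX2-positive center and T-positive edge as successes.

The most important change is to move induction to Tuesday. Islands that are full when induction begins rarely protrude and mostly become domes. Her scoring would hide this, because those dense colonies usually still put SOX2 in the center and T at the edge. She could report a high success rate from a plate with hardly any protrusions.

On Monday, she should seed the aggregates on her 350-µm islands at about 250,000 cells per well of a 12-well plate. On Tuesday, she should feed with mTeSR1 in the morning and induce in the afternoon, while uncovered matrix is still visible. Half coverage or more is workable, although half is not an established minimum or optimum. Provided the islands stay short of confluence, more cells tend to give longer protrusions. A photograph at this point will preserve a record of coverage.

To induce, she should replace the mTeSR1 with DMEM/F12 containing 1% N2, 2% B27, 1% nonessential amino acids, 1% penicillin and 0.1% 2-mercaptoethanol supplement, plus 10 µM SB431542 and 3 µM CHIR99021. This medium should be changed daily for three days.

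On Friday, she should collect confocal stacks and examine them from the side. A colony counts as protruding when it rises locally above a flat base, with bell and ring shapes both included. A curve spanning the entire colony counts as a dome. SOX2 and T should be scored in a separate column. Done this way, she can expect protrusions in more than nine colonies out of ten. Should domes appear and Tuesday's photographs show full islands, the first thing to try is fewer cells or an earlier start.

The plan should go ahead with induction on Tuesday afternoon and the protruding fraction taken from side views.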